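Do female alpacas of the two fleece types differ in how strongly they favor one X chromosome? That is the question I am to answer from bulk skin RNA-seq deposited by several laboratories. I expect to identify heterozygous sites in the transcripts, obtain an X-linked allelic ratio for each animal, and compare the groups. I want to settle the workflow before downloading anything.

The comparison only works if each ratio reflects X-inactivation. In public data from sheep, goats, cattle and some other mammals, a small number of samples have uneven allele expression on autosomes too, and their X ratios can't be interpreted that way. That gives me grounds to check alpacas. A handful of these samples in one group could look like a difference between fleece types.

I'll look up chromosome lengths and choose the two autosomes that come closest to the X. All three chromosomes get the same treatment in each animal: mapping-bias correction, matching SNP filters, ten reads per allele and one SNP per gene, the deepest. After folding reference fractions to max(r, 1 − r), I'll fit a folded normal to each chromosome with at least ten SNPs.

I expect nearly all autosomal estimates to sit under 0.60, so that will serve as my limit. Widespread failure would send me back to coverage, variant calls and the limit itself. Only animals below it on both autosomes will enter the fleece comparison.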